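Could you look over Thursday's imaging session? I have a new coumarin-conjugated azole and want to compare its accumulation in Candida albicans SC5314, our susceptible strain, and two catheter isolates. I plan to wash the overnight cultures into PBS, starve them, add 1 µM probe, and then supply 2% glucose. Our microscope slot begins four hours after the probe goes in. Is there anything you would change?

Yes, load the cells in YPAD. Buffer loading works for rhodamine 6G, but your probe may leave even SC5314 dark there, glucose or not. Dilute the overnights 1:50, give them two hours of shaking at 30 °C, and add 1 µM probe to the broth. Rinse in PBS just before imaging, and trust dark isolates only if SC5314 glows.

Also, cut the exposure to about two hours. Over four, this active drug could inflate its own uptake, probably by permeabilizing membranes. Check with a time course that you are imaging before any sharp upturn.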